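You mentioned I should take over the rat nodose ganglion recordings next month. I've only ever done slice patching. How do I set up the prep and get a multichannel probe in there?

Learn the exposure on cadavers first, then do terminal preps with someone trained on your approved protocol. The big change from slices is maintaining the animal. Typically you'd use 1.5 to 2% isoflurane, hold temperature at 37 °C, give fluids, and monitor breathing and pedal reflex. Urethane is a terminal alternative that better preserves autonomic reflexes.

With the rat supine, open the neck at the midline, cannulate the trachea and retract the muscles. Follow the vagus rostrally beside the carotid, past the superior laryngeal branch, to the swelling near the skull base. Tracing the nerve avoids confusion with the superior cervical ganglion.

Preserve the ganglion's vessels, support it on a small platform and keep it under warm saline. Clear loose tissue, nick the capsule, and advance a 16 or 32 channel silicon probe at a few micrometers per second, roughly 200 to 400 µm deep. If it dimples or bows, back off and reopen the nick. If you need to pierce an intact capsule, choose a short, stiff shank sized against buckling with a free tip (effective length factor 2 rather than 0.7) plus a margin, since the tip can skate or the ganglion roll.

Place a silver/silver chloride reference nearby, wait 15 to 20 minutes, and sample at 30 kHz, viewing 300 to 5,000 Hz. Units locked to lung inflation are your easiest positive control. If spike amplitudes fluctuate with breathing, improve the support. If everything is silent, test the prep with a single tungsten electrode.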